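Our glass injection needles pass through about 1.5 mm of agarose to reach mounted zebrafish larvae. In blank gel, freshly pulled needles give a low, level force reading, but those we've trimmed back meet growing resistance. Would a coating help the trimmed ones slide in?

Possibly, but trimming may have changed how the agarose splits. Fine points tend to make straight slits, while blunt ends can make conical cracks and compress gel, steepening the force rise tens of times or more.

Video both needle types in blank gel with DiI (2 mg/mL in ethanol) to stain the cracks, then repeat with lubricant. Cones argue for a sharper tip. A large force drop with unchanged cracks implicates friction and supports coating.

Reports from different groups conflict, and glass may behave differently from polyimide probes, so check several needles.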